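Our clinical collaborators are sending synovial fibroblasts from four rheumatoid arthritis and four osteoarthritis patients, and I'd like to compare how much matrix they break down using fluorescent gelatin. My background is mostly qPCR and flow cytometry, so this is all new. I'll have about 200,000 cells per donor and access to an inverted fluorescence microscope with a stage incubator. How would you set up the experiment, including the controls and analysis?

I'd run a fixed endpoint assay in eight-well glass chambers. Coat with poly-L-lysine, 0.5% glutaraldehyde and 0.2 mg/mL fluorescent gelatin, quench with borohydride, and wash well. Practise on spare fibroblasts first, comparing 6, 24 and 48 hours.

Seed 5,000 cells per well in triplicate, matching passage (ideally 3 to 6) and serum batch, and running both diseases together. Include cell-free wells, 25 µM GM6001 to confirm metalloproteinase dependence, and DMSO. Add 10 ng/mL TNF to parallel wells if you want stimulated responses, and freeze leftover cells.

Fix in 4% paraformaldehyde, stain with phalloidin and DAPI, and image 15 random fields per well at identical settings. In Fiji, working blind, threshold the dark area and divide by cell number. If holes between cells exceed those in cell-free wells, also report them separately per cell-free area, as they may reflect released proteases or migration. Compare donor means, remembering that four per group will reveal only large differences.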